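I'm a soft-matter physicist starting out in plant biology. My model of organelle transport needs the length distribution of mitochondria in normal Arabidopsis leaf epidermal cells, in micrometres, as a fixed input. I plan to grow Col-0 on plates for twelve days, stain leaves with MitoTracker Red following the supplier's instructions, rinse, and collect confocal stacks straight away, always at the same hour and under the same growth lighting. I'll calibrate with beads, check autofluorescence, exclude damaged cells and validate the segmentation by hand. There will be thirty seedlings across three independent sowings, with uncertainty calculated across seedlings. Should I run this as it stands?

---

Your fixed hour and lighting control daily variation, and three sowings with seedlings as the unit should give sensible error bars. Beads, autofluorescence checks and manual validation deal with most imaging errors. What remains is whether the mitochondria reaching the image represent those in an undisturbed leaf.

The dye first has to cross a waxy cuticle, which the supplier's protocol, written mainly for cultured animal cells, does not anticipate. It tends to enter most readily at cuts and around stomata. Once you exclude damaged cells, the well-labelled remainder could be a small, unrepresentative set. Inside a cell, it accumulates according to membrane potential, so weakly polarised mitochondria may drop out altogether.

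Meanwhile, the leaf is sitting in staining solution, probably detached, for perhaps half an hour. Plant mitochondria divide and fuse on a timescale of minutes, so their lengths can change during that wait. Wounding, warm incubation and the dye itself could promote fragmentation, while oxygen shortage in submerged tissue can promote elongation. I can't predict the net direction. Imaging straight after rinsing won't undo it, and the cells could look perfectly intact. Hand validation would simply confirm that you had accurately measured the altered shapes, and every sowing would share the bias.

That might be tolerable when comparing identically treated groups, but you need absolute lengths, including the tail of the distribution. I am fairly confident that staining adds a real risk of bias, though unsure of its size.

I would therefore replace the stain with an established Col-0 line expressing a fluorescent protein in the mitochondrial matrix, which needs no soaking. Mount each leaf gently just before imaging and finish within a few minutes, since a coverslip also restricts oxygen. Keep the rest of your design as it is.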